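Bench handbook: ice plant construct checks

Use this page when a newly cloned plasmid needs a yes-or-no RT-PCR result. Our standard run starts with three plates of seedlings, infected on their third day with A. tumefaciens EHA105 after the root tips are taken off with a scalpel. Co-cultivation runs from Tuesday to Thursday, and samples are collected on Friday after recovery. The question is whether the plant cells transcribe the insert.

1. Keep cutting the root tips, because wounding increases the share of seedlings that express.
2. Collect only cotyledons on Friday, because expression concentrates there, far from the cut. Roots give no visible GUS signal and can falsely fail a plasmid.
3. Discard the remaining tissue, since it probably dilutes the transcript.
4. Blot and freeze the cotyledons immediately to protect the RNA.
5. Stain a matched intron-GUS batch whole. This pattern has had little testing, so check where the blue appears before rejecting any construct.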